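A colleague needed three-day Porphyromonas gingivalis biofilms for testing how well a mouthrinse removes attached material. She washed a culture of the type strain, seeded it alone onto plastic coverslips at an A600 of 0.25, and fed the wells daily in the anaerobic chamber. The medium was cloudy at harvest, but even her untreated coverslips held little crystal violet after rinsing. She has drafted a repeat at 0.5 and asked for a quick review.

The repeat should go down to an A600 of 0.01. Doubling the inoculum assumes that more cells in the well will leave more on the plastic, but heavy seeding can reduce or prevent biofilm formation by this strain. Her cloudy medium and nearly bare controls suggest an attachment problem. Clear medium would have called for checking viability and anaerobiosis.

She should resuspend a PBS-washed, 48-hour culture in brain heart infusion with hemin and menadione, pre-reduced for at least two days. The stock volume is 0.01 times the final volume, divided by the stock A600, so 20 mL requires 0.20 mL of a stock reading 1.0. That is enough to establish a film over 72 anaerobic hours, even with three-quarters of the medium replaced daily.

The density effect is an unquantified observation from one laboratory. Before testing mouthrinse, she should therefore compare 0.003, 0.01, 0.03, 0.1 and 0.3 using three independent cultures. She can then choose by the stain retained on gently rinsed coverslips, after subtracting a medium-only blank.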